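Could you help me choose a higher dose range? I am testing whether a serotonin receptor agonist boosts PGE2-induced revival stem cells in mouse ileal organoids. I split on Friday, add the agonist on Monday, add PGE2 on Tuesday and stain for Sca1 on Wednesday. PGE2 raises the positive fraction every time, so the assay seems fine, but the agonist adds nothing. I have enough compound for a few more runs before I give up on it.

The usual approach is to let organoids settle for three days and trust the assay if PGE2 works. Its flaw is that the wait can remove what an enhancer needs. Freshly plated organoids activate YAP, the driver of the revival state, for about 72 hours. By Monday that activity is fading, leaving little for a compound that prolongs it but cannot start it. PGE2 still induces Sca1 then, although less strongly, so your control cannot warn you.

Keep your current dose and change the calendar first.

1. Split on Monday, which is Day 0. Plate spare untreated wells and stain for nuclear YAP each day through Friday to see when it falls in your hands.
2. On Tuesday, add agonist, vehicle or 500 µM melatonin. Melatonin is your check that the schedule can detect potentiation.
3. On Wednesday, renew each treatment with and without 500 nM PGE2. Use less if PGE2 alone reaches the ceiling.
4. On Thursday, measure Sca1+ cells as a percentage of live cells. Vehicle wells of the same age account for the background from splitting.
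5. Within each biological replicate, work out (combination − PGE2 alone) − (agonist alone − vehicle). Consistently positive values mean that the effect is more than additive.
6. If you see enhancement, confirm it with Clu expression. Use a death stain too, because poor budding can simply mean reversible quiescence.
7. Whichever answer you get, run Day 1 and Day 3 starts side by side with equal exposures, and measure active YAP and its targets. An effect seen only early points toward maintenance of existing activity.

Your agonist may still be inactive. This timing effect is known only for high-dose melatonin in mouse organoids, and its mechanism is inferred. For now, write in your notebook, "No enhancement with Day 3 addition; untested during the early YAP-active window."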